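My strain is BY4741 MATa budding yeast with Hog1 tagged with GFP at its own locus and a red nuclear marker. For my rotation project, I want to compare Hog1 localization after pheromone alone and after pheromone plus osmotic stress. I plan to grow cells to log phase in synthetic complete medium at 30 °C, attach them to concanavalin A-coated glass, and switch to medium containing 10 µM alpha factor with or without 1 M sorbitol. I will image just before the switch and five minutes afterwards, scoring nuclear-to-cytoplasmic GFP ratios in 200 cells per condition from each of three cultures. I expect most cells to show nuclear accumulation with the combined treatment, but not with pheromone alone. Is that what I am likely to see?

Let's start with what Hog1 experiences at the switch. One molar sorbitol draws water out within seconds, activating Pbs2, which phosphorylates Hog1 and promotes its import. Accumulation normally takes a few minutes. Could you be looking too early? Extreme shrinkage crowds the cytoplasm and delays import, but that mainly becomes a problem at substantially higher osmolarity. Too late, then? Hog1 leaves as glycerol restores cell volume, and recovery from this shock should take well over five minutes.

Now, could pheromone divert the signal? The pathways share Ste11, but Hog1 also receives input through the Sln1 branch, which bypasses it. Your stimuli arrive together, too, so there is little time for mating-induced transcription or remodeling to alter the response.

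Going the other way, could pheromone alone drive Hog1 in? It signals through Ste7 to Fus3 and Kss1, and scaffolding keeps that largely separate from Pbs2. Pheromone can activate Hog1 indirectly through glycerol release in cells already adapted to high osmolarity, but yours come from ordinary synthetic complete medium. Your MATa cells do make Bar1, which degrades alpha factor, although it should barely dent 10 µM in five minutes after a medium change.

Then there's getting from localization to a number. Attachment could stress the cells, but the image before the switch would reveal that, and the pheromone-only condition shares the handling. Shrinkage concentrates GFP in both compartments, so it should largely cancel in the ratio, as should uniform bleaching. The red marker lets you outline nuclei independently of Hog1, and expression from the native locus avoids swamping the transport machinery. Three cultures will show whether the difference repeats.

So yes, I expect clear nuclear accumulation in most cells with pheromone plus sorbitol, and little change from baseline with pheromone alone. Go ahead as planned.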